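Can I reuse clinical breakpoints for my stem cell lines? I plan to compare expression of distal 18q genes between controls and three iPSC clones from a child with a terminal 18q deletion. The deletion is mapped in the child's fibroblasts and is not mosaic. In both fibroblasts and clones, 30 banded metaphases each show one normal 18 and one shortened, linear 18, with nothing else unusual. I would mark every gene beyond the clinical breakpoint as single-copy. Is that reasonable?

Data like yours come from two separate samplings. The clinical lab maps the breakpoint in donor cells, and the stem cell lab later bands dividing cells from each clone to see which chromosomes they carry. Putting the two together assumes that the abnormal chromosome kept its content in between.

That assumption is unsafe when iPSCs carry a ring chromosome. New losses and gains can appear along that chromosome even with stable donor fibroblasts and a ring in nearly every metaphase. Such lines each need a copy-number array on DNA from the harvest being studied.

Your shortened 18, however, is linear in both the donor and the clones. There is no ring, so that reason for distrusting the donor's coordinates doesn't apply. You have an ordinary constitutional deletion, and the karyotypes show the expected chromosome in each line.

Keep up the routine genomic checks you would give any iPSC culture, since changes such as trisomy 12 or 17 can arise. Mark the genes beyond the clinical breakpoint as single-copy and go ahead with your comparison.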